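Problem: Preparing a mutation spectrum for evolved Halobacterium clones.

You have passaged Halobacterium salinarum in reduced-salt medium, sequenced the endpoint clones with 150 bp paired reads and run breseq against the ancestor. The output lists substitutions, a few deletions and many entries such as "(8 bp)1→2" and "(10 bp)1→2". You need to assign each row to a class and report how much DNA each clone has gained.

Likely cause: These entries probably mark insertion sequence (IS) insertions. Many elements duplicate their target, about 8–11 bp in known Halobacterium examples, and sit between the copies. breseq can report the duplication without naming any element. Taken literally, each such row understates the added DNA roughly a hundredfold.

Action:

1. Before totalling small indels, move one-to-two-copy calls of target length into a "probable IS insertion" class. Changes within homopolymers or existing repeats usually reflect slippage instead.
2. Examine clipped reads and mates. Flanks leading into opposite ends of an element indicate insertion. Reads containing both adjacent copies, with unique sequence on each side, indicate a tandem duplication.
3. Amplify key sites and examples of each length beside the ancestor, using unique flanking primers and extension time for several kilobases. An element typically adds 0.5–2 kb. Sanger-sequence both ends to identify it.
4. Count each insertion once, with a gain of one element plus one target length.

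Caution: The length rule has no known error rate, so label unchecked sites as inferred.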